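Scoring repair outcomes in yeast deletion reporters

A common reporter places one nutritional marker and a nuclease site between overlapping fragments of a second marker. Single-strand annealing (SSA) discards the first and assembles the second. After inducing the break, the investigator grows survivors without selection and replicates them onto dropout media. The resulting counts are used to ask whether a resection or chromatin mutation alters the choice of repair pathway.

Colonies lacking both marker phenotypes must be genotyped before they are classified. An assembled gene does not always produce growth on a replica, so equating this class with end joining can create a false pathway switch. The effect is unexplained and not widely documented, and its size must be measured for each strain.

Recover at least 10–20 such colonies from the nonselective plate and sequence their junctions with parental and marker-positive controls. Score an intact gene with the spacer deleted as SSA, require a junction sequence for end joining, and leave amplification failures unresolved. Then calculate:

SSA fraction = (P + fD) / N.

Here P counts colonies with the expected SSA phenotype, D double negatives and N all colonies, while f is the SSA proportion of those tested. Give its binomial interval and correct for uninduced background. Where sequence and phenotype agree, nothing needs reclassifying.

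Assess delay by junction qPCR over time, normalized to each strain's late value. Measure cutting in parallel against an uncut locus, because slow cleavage also postpones product. Present viability, kinetics and junctions separately.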